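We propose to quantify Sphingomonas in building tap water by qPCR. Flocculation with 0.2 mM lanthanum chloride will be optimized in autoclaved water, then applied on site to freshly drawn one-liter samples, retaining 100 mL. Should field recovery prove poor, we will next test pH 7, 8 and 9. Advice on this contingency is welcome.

The optimization and the fieldwork use differently treated water. Conditions tuned on pretreated material may silently depend on that pretreatment, and fail when it is omitted.

Omitting the autoclave could leave most Sphingomonas suspended, making colonized buildings look sparsely populated. For this genus I can only suspect that, but I would change the contingency.

In other bacteria, lanthanum capture can fall from good in autoclaved tap water to no enrichment in fresh, probably because of inadequate alkalinity. The proposed pH range doesn't repair it. Sodium bicarbonate, dissolved to 20 mM before the 0.2 mM lanthanum, helps greatly, although some species still reach only half or less. Compare 0, 10 and 20 mM in spiked, unautoclaved building water, quantifying floc and supernatant. Seek over 60% capture, with membrane filtration as the reserve.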